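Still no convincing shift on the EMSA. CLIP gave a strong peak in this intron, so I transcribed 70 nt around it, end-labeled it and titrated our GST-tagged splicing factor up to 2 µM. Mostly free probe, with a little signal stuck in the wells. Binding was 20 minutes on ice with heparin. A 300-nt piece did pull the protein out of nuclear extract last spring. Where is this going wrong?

My best bet is that the 70-mer lacks part of the site or misfolds, since CLIP marks crosslinks and can miss essential flanks. Run the 300-mer alongside it, with and without heparin.

1. If only the 300-mer shifts, map the site with overlapping 120 to 150 nt pieces. Keep or remove predicted hairpins whole, since a leftover strand may pair with an intact site and hide it.
2. If omitting heparin restores binding, substitute 10 to 50 µg/mL tRNA and bind for 30 minutes at room temperature.
3. If neither shifts, suspect inactive or aggregated protein, given the well signal. Spin it hard, add 0.01% NP-40, cleave the GST and test a known target.
4. If only that target shifts, your pulldown may have depended on a partner or phosphorylation. Try nuclear extract with an antibody supershift.

Use a cold 4% gel in 0.5× TBE, falling back on filter binding or UV crosslinking for unstable complexes.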